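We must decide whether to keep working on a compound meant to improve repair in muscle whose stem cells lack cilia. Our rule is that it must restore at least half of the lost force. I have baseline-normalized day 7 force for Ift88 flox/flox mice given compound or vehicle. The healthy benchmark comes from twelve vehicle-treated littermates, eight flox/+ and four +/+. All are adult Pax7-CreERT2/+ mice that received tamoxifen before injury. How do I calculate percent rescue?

Your decision depends on the benchmark, which should contain only the four +/+ mice. The other eight have lost one Ift88 copy in their stem cells, which can lower ciliation and weaken regeneration. Averaging them in makes the knockout deficit look smaller and flatters the compound.

Using group means, calculate percent rescue as 100 × (treated knockout − vehicle knockout)/(wild type − vehicle knockout). Attach a confidence interval for the ratio, for example by Fieller's method. If it spans 50%, plan a further cohort with more Cre-positive +/+ mice before committing.

The mixed benchmark would inflate rescue by 1/(1 − ph). Here p is the heterozygote share, 8/12, and h is (wild type − heterozygote)/(wild type − vehicle knockout). If h were 0.5, a true rescue of 40% would read as 60% and wrongly pass your rule.

There is too little evidence to supply a dependable h, so estimate yours by plotting the eight separately. Even if they overlap the wild types, a sample this small cannot establish that they are normal.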